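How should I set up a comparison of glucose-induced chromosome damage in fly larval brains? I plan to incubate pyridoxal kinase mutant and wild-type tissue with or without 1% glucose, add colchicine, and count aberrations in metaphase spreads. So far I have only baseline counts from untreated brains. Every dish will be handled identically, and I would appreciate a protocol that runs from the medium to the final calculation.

**Best answer:** Identical handling will give you unequal arrest. In glucose, expect about 40% of mutant mitotic cells to retain spindles through standard colchicine treatment, with some escaping into anaphase. Your other groups lose their spindles, so the group you care about most may yield the fewest scorable metaphases. Tyrosine removes roughly half of this resistance without detectably altering breakage.

1. Dissolve tyrosine directly in warm 0.7% NaCl, since it is poorly soluble. Cool the solution and add fetal bovine serum to 10%. The final tyrosine concentration should be 1.7 mM, or 0.31 mg/mL.
2. Use this medium from the start for all four groups, adding 1% glucose to one dish of each genotype.
3. Keep the brains in 2 mL at 25°C for four hours. At 2.5 hours, add colchicine to 10 µM in the same dish.
4. Carry out hypotonic treatment and fixation, then prepare spreads.
5. Aim to score 800 metaphases across at least eight brains per group. Report 100 × aberrations / metaphases for each brain. If shattering defeats counting, switch every group to the percentage of cells with aberrations.
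6. Watch for anaphases, and immunostain parallel brains for tubulin. Divide mitotic cells with spindles by all mitotic cells, expecting around a fifth in glucose-treated mutants even with tyrosine.
7. Score an extra set of glucose-treated mutants without tyrosine. Its apparent lack of effect on breakage rests on little evidence, so confirm it yourself.

Do not substitute pyridoxal phosphate. At 1 mM it helps arrest similarly, but it also suppresses the damage you are measuring, so it belongs only in rescue controls. Glycine does not help, and stronger or longer colchicine treatment is untested.

Loss of tubulin's terminal tyrosine may explain the stable spindles, but this is unproven. The effect is established for only one allele at 1% glucose, so look for surviving spindles before extending the recipe to fructose, vitamin B6 antagonists or other cells.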